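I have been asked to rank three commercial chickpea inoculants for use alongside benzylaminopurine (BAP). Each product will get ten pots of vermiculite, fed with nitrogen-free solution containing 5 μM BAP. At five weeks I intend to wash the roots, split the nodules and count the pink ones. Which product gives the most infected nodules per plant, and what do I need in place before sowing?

My count could flatter a useless product. BAP alone makes chickpea form uninfected pseudonodules that go pink with age, a consistent observation, though made only by eye.

So I need three more groups: BAP without inoculant, solvent without inoculant and solvent with inoculant. At harvest I'll halve mature structures, note their colour, embed a few in 3% agarose and stain 100 μm sections with 0.05% toluidine blue, pH 4.4. Large, dark purple cells indicate infection, while pseudonodules have smaller cells, unstained inside. If uninoculated roots look infected, I'll test whether their isolates nodulate sterile-grown chickpea, fix any contamination and repeat.

If colour misleads, I'll section a random sample from every plant and calculate infected nodules as total structures × infected fraction.

Is that certain to work? No. The estimate is unproven on roots bearing both kinds of structure, and the dye, which isn't specific to rhizobia, could overlook light infection. It does separate pink pseudonodules from well-infected nodules, though. I'll rank the products by sections unless my controls show pink only in infected nodules.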